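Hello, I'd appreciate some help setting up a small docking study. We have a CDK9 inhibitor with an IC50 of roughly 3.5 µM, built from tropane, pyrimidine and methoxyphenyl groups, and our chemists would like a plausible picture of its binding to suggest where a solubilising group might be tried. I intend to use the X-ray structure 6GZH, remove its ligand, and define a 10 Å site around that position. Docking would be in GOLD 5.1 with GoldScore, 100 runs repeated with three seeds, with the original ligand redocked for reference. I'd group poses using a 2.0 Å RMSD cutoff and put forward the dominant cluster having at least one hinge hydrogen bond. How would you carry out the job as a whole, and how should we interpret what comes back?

Your protocol suits the aim, since choosing a substitution site needs only a plausible orientation. Add hydrogens, check the site's side chains and waters, protonate the tropane nitrogen if it is basic, and use the correct stereoisomer. Confirm that the original ligand redocks within about 2 Å, then run your three seeds. Look for a recurring cluster with an unstrained hinge hydrogen bond, most likely from the pyrimidine to the Cys106 backbone. GoldScore ranks poses but won't predict potency.

Present that cluster as a working binding model, and suggest one or two positions that consistently point towards solvent. Try the solubilising group there, and retained potency will support the picture.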